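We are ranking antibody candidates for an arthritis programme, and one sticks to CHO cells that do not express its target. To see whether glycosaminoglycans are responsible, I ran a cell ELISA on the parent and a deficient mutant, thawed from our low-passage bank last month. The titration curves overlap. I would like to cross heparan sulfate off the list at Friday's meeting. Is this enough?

Report it as inconclusive for now. Low-passage mutant banks can include heparan sulfate (HS) producers, and a month can be enough for them to take over. An ELISA averages the well, so a parent-like fraction f leaves just (1 − f) of the true gap between your curves. There is little evidence on how widespread this is, so check directly.

1. Before Friday, repeat the binding assay and stain both cultures with 10E4 for HS by flow cytometry. Allow an hour's recovery after trypsin, exclude dead cells, and use a secondary-only control to identify positive mutant cells.

2. If there are none and the parent stains, overlapping curves above background support HS-independent sticking in this assay.

3. If the culture is mixed, subclone at 0.5–1 cell per well, confirm single colonies, and stain around twenty. Bank negative and positive siblings, and restain at each use.

4. Compare candidate binding to the siblings on ice by flow cytometry, correcting each median for unstained fluorescence. The positive-minus-negative difference estimates the glycosaminoglycan contribution.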